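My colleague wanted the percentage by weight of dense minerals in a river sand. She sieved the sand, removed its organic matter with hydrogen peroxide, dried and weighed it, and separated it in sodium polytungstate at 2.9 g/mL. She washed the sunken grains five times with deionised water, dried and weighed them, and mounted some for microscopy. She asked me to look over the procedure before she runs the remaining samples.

Her procedure is sound, and she should keep the five washes.

Repeated washing of a heavy fraction is a concern when the aim is an organic carbon or nitrogen budget. Soil that has soaked in a sodium-based liquid sheds organic matter as the salt is rinsed out, and a few washes can remove roughly a tenth of its carbon. For that purpose, one dries the fraction unwashed and calculates with the mass including salt.

Here the organic matter was deliberately removed before the starting weight was taken, and the quantity of interest is the mass of insoluble sand grains. There is no organic pool for the washes to deplete. Leftover polytungstate, on the other hand, would add directly to the weight and form crusts that obscure the grains under the microscope.

She should continue rinsing, take care not to pour off any grains, and dry to constant mass. The result is 100 × washed heavy mass / starting dry mass of treated sand. Adding the washed light and heavy masses will show whether any material went missing.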